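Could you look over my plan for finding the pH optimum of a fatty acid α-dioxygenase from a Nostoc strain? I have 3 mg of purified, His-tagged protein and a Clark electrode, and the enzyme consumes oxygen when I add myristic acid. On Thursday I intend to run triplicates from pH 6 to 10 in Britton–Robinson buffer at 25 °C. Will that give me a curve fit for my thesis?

Change the buffer first. Britton–Robinson contains phosphate, in which α-dioxygenases can lose much of their activity. That loss may vary with pH, creating a false peak that normalizing cannot remove.

Use separate 0.1 M buffers: acetate at pH 6, Tris–HCl at pH 7–9 and glycine–NaOH at pH 9–10. Avoid PIPES, HEPES and MOPS, which can also inhibit. Plot each buffer separately, and read any jump at pH 9 as a buffer effect. Few homologues have been examined, so check yours by comparing the mixture with these buffers at matched pH.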